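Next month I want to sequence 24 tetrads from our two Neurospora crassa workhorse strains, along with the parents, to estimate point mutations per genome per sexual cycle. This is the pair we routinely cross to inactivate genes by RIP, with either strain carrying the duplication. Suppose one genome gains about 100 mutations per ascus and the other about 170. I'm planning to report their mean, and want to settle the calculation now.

Either strain can carry a duplication and get it mutated when crossed to the other. That means each has demonstrated RIP in its own genome, with the very partner I'll be using.

Averaging misleads when one parent hardly performs RIP. FGSC2225 is the familiar example: its genome picks up only a handful of mutations per cycle while a proficient mate picks up well over a hundred on average. The mean then comes to about half the proficient rate, although the spores show plenty of RIP. With a parent of unknown ability, I would have to establish its activity before counting it. For my pair, that question is already answered.

A split of 100 to 170 wouldn't reopen it. Proficient strains vary widely, and both figures are far from the near absence that marks a deficient genome. Dropping the lower parent would discard real variation and push my estimate upward.

So the ordinary analysis applies.

1. I'll compare the progeny with both parents and retain well-supported new point mutations, using the same depth and quality filters throughout.
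2. I'll count each distinct mutation once per ascus, so that sister spores sharing a change don't inflate the total.
3. I'll sum over the 24 asci and divide by 48, since two parental genomes pass through each. With my supposed figures, that is the same as (100 + 170) / 2, or 135 per genome per cycle.
4. For a rate per base, I'll divide that by the callable genome length.
5. I'll estimate uncertainty from the variation among asci, taking them from separate perithecia to limit shared mutations.

No extra test crosses are needed. I'll set up the cross as planned and report the mean with both parents included.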